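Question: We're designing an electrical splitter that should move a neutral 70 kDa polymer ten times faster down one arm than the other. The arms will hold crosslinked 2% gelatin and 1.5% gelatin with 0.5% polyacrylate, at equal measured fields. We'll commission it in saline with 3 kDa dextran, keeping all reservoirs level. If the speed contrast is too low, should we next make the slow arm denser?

Best answer: Pressure-driven flow often spoils a splitter, but level reservoirs remove the head that would drive it. My concern is that you would tune the device with one molecule and operate it with a much bigger one. Speed through a porous solid reflects which passages a solute can enter and how much they impede it, as well as how fast the liquid goes. Your slow arm probably sieves large chains, while the fast arm may keep them out of its narrow, sluggish pores. Neither mechanism is confirmed, but both would make the small dextran understate your contrast. A denser gel could then overshoot.

Neutral tracers can respond to size in opposite ways in these two recipes. At 70 kDa, mobility can be half the 3 kDa value in gelatin and 50% above it in the blend, so a contrast near four becomes one near twelve. Experience elsewhere is inconsistent, so test your own arms first. Run 3, 10 and 70 kDa dextrans through three channels of each gel, subtracting front velocity during an equal field-off period. Plot mobility against size, and recast the slow arm only if the 70 kDa contrast still misses ten.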